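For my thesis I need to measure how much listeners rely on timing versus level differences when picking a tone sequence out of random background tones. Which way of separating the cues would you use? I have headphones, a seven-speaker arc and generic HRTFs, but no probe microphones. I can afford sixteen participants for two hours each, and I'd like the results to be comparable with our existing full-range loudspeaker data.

I would use headphones with your generic HRTFs, manipulate their timing and level differences independently, and keep your full-range stimuli. Restricting the tones to low frequencies would weaken natural level cues and change the task you want to compare with. Confining a few random maskers to about three octaves around the target can raise thresholds by roughly 20 dB, probably because the target stops standing out, so a change in release could reflect the baseline rather than the cue. Generic HRTFs are generally adequate for left versus right separation.

Split each HRTF into a minimum-phase filter and a delay. Keep the maskers in front, or match your existing geometry, and test these conditions:

- A co-located baseline gives the reference for spatial release.
- A both-cues condition uses the filters and delay for your existing separation.
- A timing-only condition combines that delay with the frontal filters.
- A level-only condition uses the lateral filters with no delay.
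- Co-located and separated loudspeaker conditions link the results to your old data.

Test everyone in all six, counterbalancing the order. Three tracks per condition at about four minutes each take 72 minutes, leaving time for quiet thresholds, 15 minutes of practice and breaks. Start tracks well above threshold, and compare release within listeners, because individual differences are large. Sixteen people should reveal effects of several decibels, but will tell you little about correlations.

Level cues also improve the target-to-masker ratio at one ear, so if time allows, add a control playing the better ear's signal to both ears. Don't expect the two single-cue releases to sum to the combined one. Target frequency matters too, since fine-structure timing is unusable above about 1.4 kHz and natural level differences are small around 500 Hz.

If by reliance you mean which cue wins, put the cues in conflict in a left/right judgement task and estimate their weights by logistic regression. If the HRTFs prove troublesome, plain delays and level offsets, around 600 microseconds and 10 dB, are cleaner but less comparable with loudspeakers.

Pilot two people first to confirm that the baseline sits at least 15–20 dB above quiet, so there is masking to release. Check this in each participant too, since full-range maskers can leave many near quiet. If you narrow the range to get more masking, pilot it again and give it its own co-located baseline.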